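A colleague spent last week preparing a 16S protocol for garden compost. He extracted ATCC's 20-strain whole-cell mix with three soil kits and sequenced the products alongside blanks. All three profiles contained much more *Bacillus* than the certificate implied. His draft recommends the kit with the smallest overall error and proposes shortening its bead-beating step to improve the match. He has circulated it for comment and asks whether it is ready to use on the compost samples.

The draft does not yet support either recommendation, because both treat one product's certificate as the result a good extraction must give. This mix can produce upwards of 30% *Bacillus* against an expected 6% with methods that perform well on other material. That single excess can dominate the overall error. Shortening the beating to suppress it could also lose the tough-walled bacteria that matter in compost.

He should leave lysis unchanged and repeat the extractions in duplicate, adding a whole-cell mock from an independent supplier. A matching DNA standard would reveal errors downstream of extraction. If every kit recovers the new mock within roughly threefold by genus, after allowing for 16S copy number, while the ATCC distortion persists, he should report the ATCC result and remove it from the scoring. The choice should then rest on the new mock, the blanks and ease of use.

Split samples from three separate heaps would show whether kit differences are small beside differences between heaps. Since the excess is not well characterized, qPCR and a second lot would be worthwhile checks.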